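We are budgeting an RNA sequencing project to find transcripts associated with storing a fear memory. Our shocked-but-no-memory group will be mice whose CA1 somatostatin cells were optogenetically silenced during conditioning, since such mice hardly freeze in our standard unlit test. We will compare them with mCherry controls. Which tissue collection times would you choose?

Validate the no-memory label in a separate behavioral cohort before choosing collection times. These mice may store fear that appears only when the interneurons are silenced again. Your sequencing would then compare two groups that both have memories.

A day after conditioning, give shock-free tests in a novel box and the training box, with two minutes unlit, three at the training light settings and two unlit. Counterbalance box order, then measure natural recall. Both boxes matter because somatostatin silencing can elicit freezing in a new place, whereas other manipulations may restore it only where training happened.

Calculate lit minus initial unlit percent freezing, and compare it with identically treated mCherry mice and opsin mice shocked without light. A reversible rise specific to the paired opsin group, in either box, means you need a different no-memory group. Low freezing throughout, with confirmed silencing and controls that learned, supports impaired formation or consolidation without proving it. The effect is inconsistent across labs, so check it locally before paying for libraries.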